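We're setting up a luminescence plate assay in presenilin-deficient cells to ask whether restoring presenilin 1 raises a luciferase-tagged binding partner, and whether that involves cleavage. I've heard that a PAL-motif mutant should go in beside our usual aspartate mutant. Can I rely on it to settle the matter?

It is the right first try, though it has to earn your trust in presenilin. Aspartate mutants alone can mislead: in SPPL2c they weaken Frey binding and fail to raise coexpressed Frey, while an inactive PAL mutant, with both aspartates intact, succeeds.

Verify that yours is comparably expressed and cannot cleave a known substrate, such as Notch. If it still raises the partner, reject a cleavage requirement. If both mutants fail, test binding before favoring one. Put both on replicate plates with vector and wild type.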